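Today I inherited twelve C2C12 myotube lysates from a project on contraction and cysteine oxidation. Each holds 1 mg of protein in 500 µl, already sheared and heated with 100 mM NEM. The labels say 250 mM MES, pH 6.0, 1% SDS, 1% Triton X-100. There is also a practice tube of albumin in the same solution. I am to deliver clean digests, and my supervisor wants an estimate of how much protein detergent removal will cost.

The standard move would be to bring everything above pH 7 for SP3 bead capture, but that fixes a binding problem this buffer doesn't have. If I reasoned from negative beads, negative SDS and albumin's solubility in ethanol, I would predict heavy losses and be badly wrong. These proteins are unfolded, and ethanol probably clumps them onto the surface. I'll quote about a tenth or less lost at binding, albumin included, and leave both pH and NEM alone.

At this scale I need 5 mg of drained carboxylate beads per tube. I'll mix for five minutes, add 500 µl of ethanol, shake for five and use the magnet for two. Then come five 80% ethanol washes, digestion in 50 mM HEPES at pH 7.7 with 10 µg apiece of trypsin and Lys-C, and two pooled elutions.

The evidence is narrow, so I'll start with the albumin and one lysate, estimating supernatant concentration by gel. Multiplying by volume and dividing by 1 mg gives my unbound share. I should also warn my supervisor that later steps may leave only about 500 µg of peptides.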